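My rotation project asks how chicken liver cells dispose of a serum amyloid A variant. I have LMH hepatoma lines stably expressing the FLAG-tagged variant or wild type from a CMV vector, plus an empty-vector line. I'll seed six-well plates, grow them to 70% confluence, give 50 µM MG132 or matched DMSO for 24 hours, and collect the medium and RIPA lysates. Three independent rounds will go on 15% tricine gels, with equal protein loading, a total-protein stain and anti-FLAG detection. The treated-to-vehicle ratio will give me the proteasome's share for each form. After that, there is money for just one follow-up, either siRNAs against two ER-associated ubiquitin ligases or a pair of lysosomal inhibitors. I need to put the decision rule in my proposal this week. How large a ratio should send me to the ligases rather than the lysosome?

The ratio would measure the proteasome's share only if my treated and vehicle wells made the same amount of protein and differed in just one disposal route. At 50 µM for 24 hours, I doubt either condition holds. MG132 at that dose also inhibits lysosomal cathepsins and calpains, so a large ratio could come from the very pathway I am trying to rule out.

Synthesis could change as well. Prolonged proteasome inhibition can increase expression from a CMV promoter, raising the FLAG signal without rescuing any protein, while stress can suppress translation and kill cells. I cannot predict which will dominate in LMH cells. The empty-vector line has no FLAG product to reveal this, and the wild type is an imperfect correction because it has different integration sites and may be secreted more efficiently. Equal loading and three rounds would simply make a misleading ratio reproducible.

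The detection side looks sound. Tricine gels suit a protein this small, the empty vector identifies nonspecific bands, and collecting medium lets me separate secretion from destruction. Aggregated variant could escape into the RIPA pellet, though, and would then look as if it had been degraded.

No ratio from the current design should choose my follow-up. I will replace the long treatment with a cycloheximide chase at zero, one, two and four hours, with DMSO or about 100 nM bortezomib, which is much more selective, confirming inhibition by ubiquitin conjugate accumulation. I will also lyse directly in SDS buffer and add cell and medium signals as equal fractions of each well. My proposal will say that I choose the ligases if bortezomib prevents at least half of the variant's total loss in all three rounds, a practical cutoff of my own choosing. Clear loss with less rescue sends me to the lysosomal inhibitors, and if there is no measurable loss, I will hold the money.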